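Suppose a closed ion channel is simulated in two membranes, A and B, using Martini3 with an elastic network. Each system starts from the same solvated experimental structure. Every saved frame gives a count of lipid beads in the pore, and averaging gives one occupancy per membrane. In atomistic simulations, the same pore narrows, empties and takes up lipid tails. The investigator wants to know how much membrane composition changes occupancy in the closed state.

Classify frames as wet or dry. With dry fraction p, mean occupancy is

N = (1 − p)N(wet) + pN(dry).

Martini3 with an elastic network can keep p near zero. Subtracting the membranes' means then gives ΔN ≈ ΔN(wet), however long you sample. The closed state requires ΔN(dry), which may be nearly zero even though much more lipid enters.

Therefore, also impose p = 1. Duplicate each system, delete its cavity water, and exclude it with a repulsive sphere acting only on water. Report both differences separately. This cannot reveal the natural p, and support comes from one channel, so measure your pore's hydration.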